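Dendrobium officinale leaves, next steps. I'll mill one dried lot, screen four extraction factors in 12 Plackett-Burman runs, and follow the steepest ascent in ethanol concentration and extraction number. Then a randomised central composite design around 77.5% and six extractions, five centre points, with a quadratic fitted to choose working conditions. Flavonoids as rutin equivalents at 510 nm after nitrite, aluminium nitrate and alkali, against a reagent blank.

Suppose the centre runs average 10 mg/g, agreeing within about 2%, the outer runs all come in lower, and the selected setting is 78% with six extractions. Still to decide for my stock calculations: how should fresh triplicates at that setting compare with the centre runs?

Your selected setting differs from the centre by only half a percentage point of ethanol, with the same number of extractions. A quadratic can misplace a peak or exaggerate its height, but you have five direct measurements at practically this setting. Yield would need an implausibly sharp dependence on ethanol for that step to exceed your 2% scatter.

The assay also deserves a thought. A reagent blank leaves the extract's own colour uncorrected, and other catechol-bearing phenolics can respond, while leaf flavonoids need not respond as rutin does. These errors could substantially affect the absolute content. However, both sets use the same powder, nearly identical solvent and the same chemistry, so the errors should cancel in this comparison, provided you keep final volumes and colour development times the same.

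Expect the fresh triplicates to match the centre runs at about 10 mg/g, roughly 9.7–10.3, with no detectable improvement. Base your stocks on about 10 mg of rutin equivalents per gram of this dried lot, allowing a little extra for handling losses. A clearly different result would point first to the standard, powder moisture or handling.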